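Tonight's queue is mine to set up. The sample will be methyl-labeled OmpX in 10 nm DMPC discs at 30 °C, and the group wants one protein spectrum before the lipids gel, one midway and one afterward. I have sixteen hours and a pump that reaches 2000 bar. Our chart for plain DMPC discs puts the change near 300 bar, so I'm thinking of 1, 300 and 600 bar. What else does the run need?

The chart describes discs with no protein in them, and OmpX pushes gelation up by about 600 bar. For loaded discs at my temperature, the rough midpoint is 60 × (30 − 25) + 600 = 900 bar. All three of my proposed points fall below that. I'd come in tomorrow to three spectra of mostly fluid discs, one of them labeled gel.

So the evening should start with the lipids in this tube. I'll go from ambient pressure to 1600 bar in 100 bar increments, wait 15 minutes each time, and take a quick proton spectrum. That costs four hours of waiting plus acquisition, which leaves enough for the protein. Then I'll plot acyl-chain intensity against pressure. I need an S-shaped drop, since a gentle slide wouldn't establish gelation, and I'll take its inflection as the midpoint.

For now I'll pencil in 300, 900 and 1500 bar. Before going home, I'll move the middle point onto the measured inflection and set the other two clear of the drop on either side.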